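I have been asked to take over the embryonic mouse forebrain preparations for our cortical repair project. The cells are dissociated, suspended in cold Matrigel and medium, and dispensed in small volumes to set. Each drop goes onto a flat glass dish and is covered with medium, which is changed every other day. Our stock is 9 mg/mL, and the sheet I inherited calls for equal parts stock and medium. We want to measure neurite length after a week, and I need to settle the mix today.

I should keep the equal-parts recipe. It gives 4.5 mg/mL protein, which clears the usual 3-4 mg/mL needed for a firm gel.

I would choose differently if I were packing these cells, at around 500,000 per µL, into a small cavity in the cortex. There, 1 part Matrigel to 4 parts medium can set well enough, richer mixes can leave irregular grafts with gaps against the host, and 1:5 may trade size for vessels. Support from the walls and crowded cells might explain that, although the idea is untested. Labs do not all find the same thing, so even then I would check neighboring ratios with my own lot.

My drops, however, sit on flat glass. They have no walls to lean on and no host border to meet, and the gel has to withstand every medium change. Thinning it would risk losing cultures to solve a problem I do not have.

I will mix on ice, set the drops at 37°C for about 30 minutes, add warm medium gently, and confirm that they remain intact after the first feed.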